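Repression models are meant to predict how far an engineered bacterial gene can be turned down. Simple ones assume that ample repressor leaves only background. But T7 promoters keep leaking, and leak more as polymerase rises, possibly because it slips in after DNA replication. Something nominally shut off can yield plenty when driven hard.

**Exercise.**

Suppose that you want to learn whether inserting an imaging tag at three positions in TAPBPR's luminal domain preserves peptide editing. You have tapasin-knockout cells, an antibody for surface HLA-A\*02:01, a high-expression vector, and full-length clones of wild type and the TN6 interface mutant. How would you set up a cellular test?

**Solution.** The tempting baseline is again something disabled but strongly driven, so leftover activity could be large. TN6 corresponds to the repressed promoter, and overexpression to abundant polymerase. Indeed, full-length TN6 rescues surface HLA despite losing binding to folded MHC-I, so a tag that ruins editing could pass.

Unlike promoter leak, this remainder is probably a different activity, the chaperoning of nascent molecules, and it calls for a new construct instead of a correction term. Replace the native transmembrane domain and tail with the HLA-G transmembrane domain, which lets TAPBPR reach the surface. Run untagged wild type and TN6 in both formats beside empty vector. Compare the tags as chimeras, provided that wild type rescues in that format and TN6 does not.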